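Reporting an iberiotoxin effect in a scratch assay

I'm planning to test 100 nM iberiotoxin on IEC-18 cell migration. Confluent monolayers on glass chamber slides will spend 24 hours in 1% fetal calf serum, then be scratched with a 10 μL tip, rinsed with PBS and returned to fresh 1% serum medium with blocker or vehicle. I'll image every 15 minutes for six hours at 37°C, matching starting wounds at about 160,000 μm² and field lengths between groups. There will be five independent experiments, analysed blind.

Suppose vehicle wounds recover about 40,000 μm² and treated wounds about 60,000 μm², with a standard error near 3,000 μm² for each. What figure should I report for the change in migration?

Your number starts as bare glass, so consider what can cover it. Cells crawl and spread in from the edges, and some may divide. Debris and loose cells mostly leave with the rinse, which both groups receive. The covered area then becomes a difference between images, and your matched wound areas and field lengths mean that it represents the same length of advancing edge. Neither group runs out of space, since more than half of each wound remains open.

Division is the main alternative source of area. To explain the result, iberiotoxin would have to generate an extra 20,000 μm² through new cells in six hours. These cells are confluent and have spent a day in low serum, and any prompted to re-enter the cycle would generally need much longer to reach mitosis. The few already dividing will add little, so you don't need a mitotic inhibitor.

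Report about a 50% increase in migration, measured as area recovered over six hours: 60,000 versus 40,000 μm², or 1.5-fold. Treating the groups as independent, the standard error is about 14 percentage points, giving a rough 95% interval of 20–85%. If each experiment includes both conditions, calculate the final interval from the five paired ratios.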